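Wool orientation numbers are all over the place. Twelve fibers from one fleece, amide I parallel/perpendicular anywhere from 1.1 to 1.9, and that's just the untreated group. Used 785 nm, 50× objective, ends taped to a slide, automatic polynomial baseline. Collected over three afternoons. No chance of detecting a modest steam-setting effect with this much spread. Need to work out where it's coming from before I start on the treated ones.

I'd suspect the automatic baseline first, because wool's fluorescence fades during exposure and a polynomial can remove different amounts of amide I from each spectrum. Work through these in order:

1. Reprocess your existing data with a straight baseline between fixed anchors near 1560 and 1730 cm⁻¹, integrating about 1630 to 1700 cm⁻¹. If the spread shrinks, keep that method.
2. Plot the ratios by afternoon. Steps suggest alignment or polarization drift, which a daily isotropic reference will let you correct.
3. Measure one spot five times, refocusing each time. A trend suggests bleaching or damage, while scatter suggests focus or noise. Bleach until the background settles, focus a consistent 3 to 5 µm deep to favor cortex over cuticle, and count longer if needed.
4. Remount that fiber three times. Crimp, twist and taping tension all change the ratio, so use just enough load to straighten it and align each measured segment with the polarization.
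5. Measure five spots on each of three fibers. Variation beyond your repeatability is probably real, since the cortex is not uniform, and calls for averaging more spots.

Record parallel, perpendicular, then parallel again, rejecting spots where the repeats differ by more than about 5%.

For the steam experiment, cut each fiber in two and treat one half. Comparing adjacent segments in the same session can reveal a modest effect even if the fibers still differ widely.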